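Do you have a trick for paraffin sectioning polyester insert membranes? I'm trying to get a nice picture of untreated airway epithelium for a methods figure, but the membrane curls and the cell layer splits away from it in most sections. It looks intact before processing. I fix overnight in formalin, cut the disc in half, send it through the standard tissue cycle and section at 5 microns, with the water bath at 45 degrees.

Try sandwiching the membrane in agarose or HistoGel before processing. The cells shrink during dehydration while the polyester barely changes, and the gel helps hold them together and flat.

1. Fix the intact insert with formalin on both sides. Overnight is fine. Rinse, then cover the cells with 2% low-melting agarose at about 40°C and let it set before cutting anything.
2. Free the membrane with a fresh scalpel and coat the underside too. Cut strips 3 to 4 mm wide by pressing straight down with a razor, since dragging starts the split.
3. Ask for a biopsy cycle, with graded alcohols and roughly 20 to 30 minutes per station. A standard cycle overdehydrates such thin tissue. Keep the sandwich about 2 mm thick so that it infiltrates fully.
4. Embed the strips on edge, chill the block on wet ice and cut slowly at 5 microns with a fresh blade. Start with the membrane line nearly perpendicular to the blade edge, so that the knife travels along it instead of hitting its whole length at once.
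5. Lower the bath to 38 to 40°C and collect sections as soon as they flatten. At 45°C, the spreading wax can pull the cells off the membrane.
6. Use charged slides, drain upright and dry overnight at 37°C before baking and staining gently.

Try the fresh blade and cooler bath on your existing blocks first, as that may be enough. To locate the damage, examine one unstained section laid dry on a slide and another after floating. A gap that appears only after floating implicates the bath, while one already there points to cutting or processing.

For a figure, you only need a few hundred intact microns, so embed several strips together and take multiple levels away from the cut edges. If paraffin still fails, ask an electron microscopy facility for 1 micron resin sections stained with toluidine blue, which support the membrane better and show cilia beautifully.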